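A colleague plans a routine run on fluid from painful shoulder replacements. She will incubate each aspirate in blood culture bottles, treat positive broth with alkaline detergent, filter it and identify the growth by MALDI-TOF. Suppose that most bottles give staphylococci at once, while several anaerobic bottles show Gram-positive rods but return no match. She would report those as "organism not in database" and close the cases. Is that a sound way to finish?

A blank reading arises whenever the spot yields too little usable bacterial protein, even if the database contains the species. In blood cultures, Brij 97/CAPS lysis and filtration does this to *Cutibacterium acnes* while working for most other bacteria. Its thick wall is no guarantee of success, and formic acid does not rescue it, yet its colonies are identified.

Her proposed report therefore claims too much, and it risks overlooking a leading cause of shoulder implant infection. For joint fluid, she should assume neither that the preparation works nor that it fails.

She should subculture untreated broth from every positive bottle when she starts the direct run, with anaerobic plates held beyond the usual 18–48 hours. Since results differ among laboratories, she should also compare direct and colony identification in a few *C. acnes*-seeded bottles containing blood, and some containing joint fluid. Colonies should be named correctly, and if only they are, they become her route for this species.

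The unmatched cases should stay open as "Gram-positive rods, identification pending" until she has read their colonies on the same instrument.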